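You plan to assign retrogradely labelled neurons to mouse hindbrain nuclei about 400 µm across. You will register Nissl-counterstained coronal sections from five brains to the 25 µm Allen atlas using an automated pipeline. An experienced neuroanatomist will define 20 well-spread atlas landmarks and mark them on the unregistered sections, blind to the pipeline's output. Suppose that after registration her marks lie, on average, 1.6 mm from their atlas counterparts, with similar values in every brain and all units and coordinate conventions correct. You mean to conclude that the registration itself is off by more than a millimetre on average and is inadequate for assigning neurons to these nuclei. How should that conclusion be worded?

The distance we measure contains both the pipeline's error and the neuroanatomist's, so we should ask whether her marking could produce 1.6 mm with a sound registration. Landmarks in Nissl sections carry some uncertainty, especially along the anteroposterior axis, but for an experienced person we would expect something like one or two hundred micrometres. Even if her errors all pointed in the most unfavourable direction, they would have to average 0.6 mm to bring the registration error down to a millimetre. To excuse the pipeline altogether, she would have to miss by about four nuclear diameters on landmarks she chose herself.

Similar values in all five brains might make us suspect a bookkeeping offset, such as a wrong origin, flipped axis or mistaken voxel size. That would be the strongest rival, but units and coordinate conventions are given as correct. The 25 µm atlas grid is far too fine to matter, and because she marks unregistered sections blind, the output cannot have steered her. Shrinkage and an oblique cutting plane could contribute, but those are things registration is supposed to correct, so whatever remains counts as its error.

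Could the average mislead us? One misidentified landmark among 20 would need to be 12 mm out to contribute 0.6 mm, roughly the length of the brain. The error may well vary with position, but the landmarks are well spread, and a pipeline missing them this badly in every brain gives us no grounds to trust it where a shift of 200 µm carries a neuron from the centre of a nucleus to its edge.

We can say it firmly: "After registration, independently marked landmarks lay a mean of 1.6 mm from their atlas counterparts (20 landmarks, five brains, similar in each). This far exceeds plausible marking uncertainty, indicating a mean registration error above 1 mm. The registration is therefore inadequate for assigning neurons to hindbrain nuclei about 400 µm across."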